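Anyone studying membrane tethering would assume that vesicles good enough for the HOPS complex will suit its cousin CORVET. But CORVET needs much more of the lipid PI3P, along with the right surrounding lipids, and on the customary mixture it appears inactive. A higher requirement masquerades as an inability.

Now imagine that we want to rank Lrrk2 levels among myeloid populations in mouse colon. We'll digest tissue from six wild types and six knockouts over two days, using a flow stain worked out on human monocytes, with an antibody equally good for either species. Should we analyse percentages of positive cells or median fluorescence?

Notice that we too have borrowed our conditions, and that below a threshold, little and nothing look alike. Human monocytes are the accommodating partner here. Mouse macrophages in culture offer about a fifth as much LRRK2, probably why wild types can merge with knockouts. Colon needs checking, but I suspect that percentages would approach zero and medians would rank mere background.

So choose the animals before the statistic. We could enrich CORVET's vesicles, but here the cells themselves need enriching, which swapping clones cannot do. Order JAX 012466, the BAC transgenic whose native promoter drives unmutated mouse Lrrk2 to roughly human levels in macrophages. Pilot transgenic, littermate and knockout colons. If only transgenics separate, use them, with knockouts on both days. Then rank populations by transgenic median minus matching knockout median, and say that the ranking describes overexpressing mice.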